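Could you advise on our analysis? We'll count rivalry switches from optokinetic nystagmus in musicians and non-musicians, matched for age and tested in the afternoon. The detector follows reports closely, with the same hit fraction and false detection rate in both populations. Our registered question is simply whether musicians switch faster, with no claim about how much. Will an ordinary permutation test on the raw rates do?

Age would be most reviewers' first objection, and your matching answers it. Comparing groups on machine-counted events does raise another thought. Nystagmus counts tend to be too generous for slow switchers and too sparing for fast ones, however impressive the correlation, probably because a steady supply of false detections combines with a proportional loss of real ones. A measured gap is therefore likely to fall short of the true gap.

To mislead you, though, this needs either a claim about size or errors that differ between groups, and you have neither. Multiplying both means by the same positive fraction and adding the same constant cannot change which is larger, or separate two means that are equal. A shared correction would even leave your permutation p-value unchanged. Shuffle the group labels on the raw rates, and report the direction and test result as planned.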